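A plant pathologist would assume that a plant with a bad severity score has little resistance. But I read that a resistance gene can cut viral load and yellowing while leaves curl as much as ever. The stubborn symptom sets the combined score and hides the protection.

Something similar happens when bacterial growth is followed by heat output. An additive can shift maximal growth rate and nutrient affinity in compensating directions, so the initial rate hardly moves. Both summaries look quiet while something underneath changes a lot.

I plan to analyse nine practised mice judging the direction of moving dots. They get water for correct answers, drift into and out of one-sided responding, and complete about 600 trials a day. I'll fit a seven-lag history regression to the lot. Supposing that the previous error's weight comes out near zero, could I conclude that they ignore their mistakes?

No, because I would also be compressing different behaviours into one number. One-sided responding is my leaf curling, heavily represented among errors because attentive experts make so few. Its repetition could offset engaged switching, like the two growth parameters. Zero might be a cancellation, and more disengagement could reverse the sign outright.

I'll look for positive error weights lingering at distant lags, and for repetition strengthening through strings of errors. I can't score engagement by eye as I could a leaf, so my primary analysis will be a GLM-HMM, which infers hidden choice states. I'll assign trials at 0.8 posterior probability, try other thresholds, and refit engaged and disengaged trials separately, without ever tuning the states to produce switching.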